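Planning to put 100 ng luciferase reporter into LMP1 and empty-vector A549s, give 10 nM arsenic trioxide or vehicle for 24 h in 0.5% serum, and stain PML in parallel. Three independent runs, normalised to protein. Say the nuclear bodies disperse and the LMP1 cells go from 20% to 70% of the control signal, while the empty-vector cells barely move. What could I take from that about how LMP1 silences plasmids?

The first thing I ask is whether arsenic could raise luciferase by some route other than PML. It can induce oxidative stress responses and inhibit NF-κB signalling, which matters because LMP1 activates that pathway. But those effects generally need around micromolar concentrations, roughly a hundred times your dose, whereas PML is a direct arsenic target and your staining would show that the bodies had responded. A general boost to the promoter or to luciferase should also lift the empty-vector cells. An alternative target would have to respond at 10 nM, act only in LMP1 cells and produce a 3.5-fold rise. That is possible, but less likely than the PML explanation.

I also wonder whether the LMP1 cells simply take up less plasmid, or whether protein normalisation misleads in low serum. Poorer uptake could contribute to the starting gap, but it would not explain recovery within the same line when arsenic is added after transfection. For the denominator to explain it, protein would have to fall by about 70% with light output unchanged, which is implausible at this dose and would be obvious in the wells.

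I would take the result as good evidence that much of LMP1's suppression of the reporter is reversible and probably depends on intact PML nuclear bodies. Arsenic recovers 50 of the missing 80 percentage points, or about 60%. The remainder could reflect incomplete dispersal, lower uptake or another mechanism. It would not show that the plasmid sits in the bodies or which component represses it, and PML knockdown would be the natural way to move from pharmacological support to a demonstrated requirement.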